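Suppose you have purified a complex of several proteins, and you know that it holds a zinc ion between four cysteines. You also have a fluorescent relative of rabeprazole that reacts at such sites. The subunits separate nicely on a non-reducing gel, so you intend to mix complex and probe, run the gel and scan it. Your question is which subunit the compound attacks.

A fluorescent band shows where the probe ended up, which need not be where it first reacted. The linkage is a disulfide, so any free thiol can release it or carry it to a neighbour. That includes the site's own cysteines once zinc leaves. Blocking thiols afterwards cannot put the label back.

So have N-ethylmaleimide, or NEM, there from the start. It caps free thiols, while zinc-bound cysteines largely escape it and still capture probe. In pH 7.5 buffer without reductants or chelators, mix equal volumes of 0.2 mg/mL protein and fresh 40 mM NEM. Wait ten minutes at room temperature. Leave the NEM in, add probe to 1 µM, and after just 2.5 minutes add non-reducing sample buffer.

Zinc's protection is incomplete, so this identifies the target without measuring occupancy. Your negative control is the non-activatable thioether probe, since NEM should leave the signal standing. The evidence for the benefit is narrow, so try 0, 1, 10 and 50 mM NEM and keep the lowest that gives sharp, selective labelling.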